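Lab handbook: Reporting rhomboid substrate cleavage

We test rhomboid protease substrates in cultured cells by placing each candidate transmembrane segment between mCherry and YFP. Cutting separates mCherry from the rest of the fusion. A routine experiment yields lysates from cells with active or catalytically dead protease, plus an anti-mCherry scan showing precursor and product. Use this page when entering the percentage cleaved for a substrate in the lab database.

A percentage taken straight from the scan could label a good substrate as poor. Free mCherry can be so under-detected that a half-cleaved sample reads about 10%.

1. Record P/(P + U), where P is product signal and U is precursor signal, as "signal share, cleavage possibly much higher." Linear exposure does not establish equal signal per molecule.
2. Probe the same lysates with anti-GFP and repeat the calculation. Each cut produces both fragments, so a mismatch exposes bias. Similar-sized fragments may be lost alike, which makes agreement less conclusive.
3. Calculate 1 − U(active)/U(dead) at matched expression and loading. This avoids comparing different species, although it includes degradation and is noisy at low cleavage.
4. Where possible, run equal amounts of fully cut and uncut reporter on the sample membrane. Calculate k = P(fully cut)/U(uncut), then enter P/(P + kU). Measure k yourself, because evidence that the bias carries across setups is thin.
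5. Verify by FRET loss, scaled between uncut and fully cut controls, because transfer losses cannot affect that readout.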